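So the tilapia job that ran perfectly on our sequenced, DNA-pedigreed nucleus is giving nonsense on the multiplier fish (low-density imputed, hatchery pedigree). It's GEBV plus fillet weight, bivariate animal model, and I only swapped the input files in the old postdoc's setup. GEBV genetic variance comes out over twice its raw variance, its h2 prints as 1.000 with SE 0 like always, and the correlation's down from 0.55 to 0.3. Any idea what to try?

An h2 of 1.000 with SE 0 suggests the setup fixes the GEBV residual at or near zero. That works when GEBVs follow the pedigree almost exactly, as in your nucleus. In the multipliers, imputation and parentage errors get forced into the genetic variance, inflating it and probably shrinking the correlation. I'd try these in order:

1. Free the GEBV residual variance, starting it at perhaps 20% of the raw GEBV variance. Free the residual covariance too if some fish have both a GEBV and a fillet weight, and omit it otherwise. If h2 drops below 1 and the genetic variance falls to around the raw variance or less, you've found it.

2. Check parentage using opposing homozygotes at directly typed SNPs. Reassign or blank wrong parents, or use a genomic relationship matrix.

3. Check that allele coding matches the nucleus, then mask some sequenced fish down to the low-density panel and impute them from outside the reference set. If their GEBVs change much, genotype the multiplier broodstock more densely.

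If the model won't converge, correlate GEBV with fillet weight, adjusting both for sex, age and pond or batch, and divide by the square root of fillet weight heritability. Don't expect to recover the full 0.55, since some accuracy really is lost with imputation and distance from the training fish.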